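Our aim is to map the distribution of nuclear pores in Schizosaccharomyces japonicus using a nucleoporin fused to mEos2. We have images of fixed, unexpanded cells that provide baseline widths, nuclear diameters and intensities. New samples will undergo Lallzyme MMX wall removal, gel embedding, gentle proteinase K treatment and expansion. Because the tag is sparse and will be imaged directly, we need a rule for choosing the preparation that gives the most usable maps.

**Rationale.** Ranking preparations by brightness alone could favor cells that failed to swell. In S. pombe, protease activity in Lallzyme appears to complete the homogenization that minimal proteinase K cannot achieve alone. We will therefore budget the two digestions together and leave Lallzyme uninhibited.

**Candidate preparations.** To preserve mEos2, all candidates will remain free of detergent through wall removal and receive 0.05% fresh glutathione at polymerization. Proteinase K will be calibrated by tyrosine release from casein and titrated around 3 U/ml effective activity, applied for 30 minutes at 37°C.

**Selection rule.** We will divide expanded cell widths and nuclear diameters by their baselines. A preparation passes if both ratios approach five, outlines are undistorted and no unexpanded cells remain at the gel bottom. We will adopt the lowest passing dose, repeating the titration if wall treatment changes.

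**Uncertainty.** Support for the protease's role is qualitative and may not extend to this species. A separate PMSF control will test it and will be excluded from pore mapping.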